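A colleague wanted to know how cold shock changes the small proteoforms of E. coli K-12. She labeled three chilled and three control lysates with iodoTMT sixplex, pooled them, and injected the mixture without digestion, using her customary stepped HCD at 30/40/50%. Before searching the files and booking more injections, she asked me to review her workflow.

One stepped scan is standard for peptides, but intact proteoforms shed few reporters at energies that sequence them well. She may find six channels in just one of every four cysteine-containing identifications, even if the ratios look right.

I recommend fragmenting each precursor twice, with CID at 25% normalized energy for sequence and HCD at 80% for reporters. Her identification list will shorten, but complete measurements should roughly double, covering about three in five cysteine-containing identifications. Instruments may differ, so she should tally that proportion under both settings before booking.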